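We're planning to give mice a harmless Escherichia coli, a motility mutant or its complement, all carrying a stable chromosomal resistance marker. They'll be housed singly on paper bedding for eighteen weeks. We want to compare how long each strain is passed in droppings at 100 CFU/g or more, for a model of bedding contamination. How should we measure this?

Best answer: People will warn you about losing a selection plasmid, but your stable chromosomal marker disposes of that.

Your design does resemble those in which a signal lies a step beyond the thing sought, so that positives go unseen. In flies, a recombination reporter inside a native gene can stay dark, possibly through silencing, and so may conceal recombined cells. In mice, blank fecal plates can conceal intestinal carriage for months, making both persistence and complementation look poorer than they are.

For that to hurt you, shedding would have to be a proxy for something else. Your model needs shedding itself, and bacteria that stay inside aren't landing on the bedding.

Go ahead with fecal culture. Collect fresh pellets on a fixed schedule, weigh and homogenize them, and plate enough on selective agar to reach your 100 CFU/g limit. Compare the strains by duration of detectable shedding. You don't need necropsies.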